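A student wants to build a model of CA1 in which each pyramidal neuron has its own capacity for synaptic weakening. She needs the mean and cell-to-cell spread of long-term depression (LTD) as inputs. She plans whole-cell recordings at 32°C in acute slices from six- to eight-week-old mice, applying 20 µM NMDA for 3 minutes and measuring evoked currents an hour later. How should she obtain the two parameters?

**1. Why might washing out the NMDA and analyzing the completed recordings mislead the model?**

Working experience shows that this exposure can leave some neurons irreversibly depolarized. They give no usable one-hour value, so the completed recordings can overrepresent resistant cells. Both the mean and the spread could then be wrong for the population, and every simulation would inherit the error. Recording more survivors would not remove that selection.

**2. How should she run each recording?**

She should use artificial cerebrospinal fluid containing 1.3 mM MgCl₂ and 1 mM sodium ascorbate throughout, as these benefit cell health in practice. After a stable baseline, she gives the NMDA and immediately follows it with 100 µM APV, an NMDA receptor antagonist, for 5 minutes. She then returns to the normal solution for the rest of the hour.

A cell will typically depolarize strongly, fire for a few minutes and repolarize. Its current ends up roughly 30% below baseline, because APV applied after the pulse leaves LTD possible. Interleaved control cells get APV alone on the same schedule. She counts every cell that is lost or stays depolarized in either group.

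**3. What should go into the model?**

For each recovered cell, she calculates percent depression as 100 × (1 − current at one hour ÷ baseline current). She takes the mean and standard deviation, and uses the controls to judge how much reflects drift and recording noise. Beside these parameters she states the protocol and the fraction of cells lost.

That fraction matters because the recipe has yet to be compared with ordinary washout for either cell loss or LTD size. If failures keep occurring, she should weaken or shorten the pulse, confirm that LTD is still induced, and fit the model to recordings made with the revised pulse.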